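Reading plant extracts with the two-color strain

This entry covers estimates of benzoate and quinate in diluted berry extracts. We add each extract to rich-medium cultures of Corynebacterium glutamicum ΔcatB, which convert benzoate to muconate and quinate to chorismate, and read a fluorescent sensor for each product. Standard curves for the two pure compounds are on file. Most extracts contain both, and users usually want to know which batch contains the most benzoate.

1. Select unsaturated standards in the working strain and monitor growth. Benzoate above about 1 mM can depress both signal and density.
2. Run a blank, benzoate, quinate and their mixture in biological replicates. The mixture matters most, because quinate can strengthen the muconate signal despite being unable to form muconate. Pure standards may therefore overestimate benzoate.
3. Compute E = (mixture − quinate)/(benzoate − blank) from mean per-cell muconate fluorescence. A reproducible departure from 1 means that the filed curve does not apply.
4. Test lower quinate doses. Dilution is an unreliable cure, since 0.1 mM can suffice.
5. Repeat with only the muconate sensor, to establish whether the second reporter is involved.
6. Repeat in a ΔqsuB strain and adopt it if E is indistinguishable from 1. The enhancement depends on QsuB, which sends quinate carbon to protocatechuate.
7. Rebuild both curves, because this deletion increases the chorismate response to quinate.
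8. Verify selected extracts by HPLC. The evidence covers only this compound pair and host, and other extract components may have effects of their own.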